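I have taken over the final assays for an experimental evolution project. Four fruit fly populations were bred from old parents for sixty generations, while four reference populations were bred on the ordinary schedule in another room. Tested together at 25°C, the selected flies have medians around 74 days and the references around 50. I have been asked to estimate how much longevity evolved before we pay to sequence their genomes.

Ordinarily I would subtract the reference median and call the remainder evolution, but that also counts any infection confined to one room. Nora virus is widespread, easily missed, and could plausibly manufacture a 30–60% advantage, though the supporting evidence is correlational. Seventy-four days is normal for healthy flies. It is the 50 that needs explaining.

All eight populations therefore get RT-qPCR for Nora, ideally with Drosophila A, C, and sigma viruses, on flies aged three weeks or longer. I will include a positive sample and a host reference gene.

Should any test positive, I will bleach embryos from all eight, using plenty to preserve genetic diversity. They need 3% bleach for three minutes and two separate minutes of rinsing in distilled water. Sigma would survive this. Cultured bacteria will restore the gut flora, since untested feces could bring virus back.

I will wait two generations, retest, isolate the clean populations, and recheck every aged cohort. Only a gap that persists across three independent cohorts, judged by ANOVA on population medians, will justify sequencing.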